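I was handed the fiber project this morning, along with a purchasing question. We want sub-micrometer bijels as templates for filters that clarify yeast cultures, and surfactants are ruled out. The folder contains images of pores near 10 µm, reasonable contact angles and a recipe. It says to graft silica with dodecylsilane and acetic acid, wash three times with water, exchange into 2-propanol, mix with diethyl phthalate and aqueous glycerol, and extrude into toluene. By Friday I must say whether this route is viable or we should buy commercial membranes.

I can't reject the route from those images. The recipe goes directly from washing to alcohol, so the particles probably left water near pH 3. That affects their charge in 2-propanol, and bringing them to pH 7–8 first should shrink the domains about tenfold. A change that large could reverse my recommendation.

My instinct says weakly charged particles ought to reach the interface sooner and lock in smaller pores, but that gets this system backward. The contact angles don't reassure me either, because dried films respond so little to pH.

I need fresh particles at two coverages. Moles of silane equal target fraction times silica mass times specific area times silanol density, divided by Avogadro's number. With 140 m²/g and 4 silanols/nm², I get 0.12 mmol/g for 13% and 0.16 mmol/g for 17%. I'll graft at 70 °C in ethanol, water and acetic acid, then spin down and resuspend in water three times.

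Next comes the essential addition. I'll split each batch in three, leave one part alone, and take the others to pH 7 and pH 8 with 0.1 M NaOH. I'll go slowly and watch the meter, because silica dissolves beyond pH 10. Only then will I do two exchanges into 2-propanol, finishing at 30–40 wt%. I want to see nearly primary particle sizes and a more negative mobility, even if the shift is small.

I'll cast into toluene with 16 wt% particles in about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume. My best candidates are 13% at pH 8 and 17% at pH 7.

For confocal imaging only, I'll use hexane with 5 vol% pentanol, saturated with cetyltrimethylammonium bromide, since plain hexane can destroy the network. I'll measure from axis to surface and look for cavities that could compromise a filter. The mechanism isn't established, so Friday's answer will rest on these new fibers.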